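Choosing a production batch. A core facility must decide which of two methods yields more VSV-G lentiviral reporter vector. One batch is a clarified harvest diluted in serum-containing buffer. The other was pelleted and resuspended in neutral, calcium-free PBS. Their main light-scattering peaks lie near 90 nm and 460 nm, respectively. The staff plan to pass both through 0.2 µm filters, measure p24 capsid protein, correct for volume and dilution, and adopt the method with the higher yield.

The batches must be brought to the same physical state before their yields are compared. When serum protein is scarce relative to virus, these vectors self-aggregate near 400-500 nm. Filtering such a sample can remove about half its p24, making a productive method look poor.

Begin with unfiltered aliquots at several dilutions. Titrate serum up to 10%, counting any carried over, and keep the pH below 7.4, since alkaline serum with calcium produces different aggregates. Measure these alongside diluent and mock harvest at fixed attenuation and measurement position. Calculate R as the aggregate peak's intensity divided by the free-virus peak's intensity. It should fall as serum per virion rises, but serum scattering also lowers it. Confirm dispersal by showing that a test aliquot retains its signal and p24 after filtration.

Then assay both batches at matched serum, pH, calcium and standing time, with similar vector concentrations, because both p24 readings and transduction depend on state. The quoted sizes come from one laboratory's serum-grown vector, so verify the response for each formulation.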